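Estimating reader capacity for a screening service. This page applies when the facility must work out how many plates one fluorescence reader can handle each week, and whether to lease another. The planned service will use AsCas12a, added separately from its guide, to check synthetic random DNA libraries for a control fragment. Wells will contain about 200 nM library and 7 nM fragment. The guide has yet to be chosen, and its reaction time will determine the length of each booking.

Base capacity on the guide that is fastest in library DNA.

1. Shortlist purine-rich, low-GC seeds (the first eight spacer bases). Random DNA slows some AsCas12a guides severalfold more than others, generally affecting purine-rich seeds least.
2. Time each candidate to half-maximal fluorescence in 200 nM library, subtracting no-target controls. Buffer timings can favour the wrong guide and overstate capacity.
3. Set the booking length from the winner's curve in library, since service plates will run at that speed.
4. Divide weekly reader hours by that length, and lease another reader if demand exceeds the result.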